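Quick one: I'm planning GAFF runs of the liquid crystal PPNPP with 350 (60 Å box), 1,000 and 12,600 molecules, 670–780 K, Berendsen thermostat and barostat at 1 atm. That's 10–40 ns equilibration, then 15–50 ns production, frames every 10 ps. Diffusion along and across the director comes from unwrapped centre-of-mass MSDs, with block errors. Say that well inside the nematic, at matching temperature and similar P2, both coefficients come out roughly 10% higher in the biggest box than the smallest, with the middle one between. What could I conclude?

If this comparison misled you despite matching temperature and P2 and tidy block errors, I'd look first at the unwrapping. At constant pressure the box fluctuates, and unwrapping with the current box length can add spurious displacement once molecules have travelled several boxes. Yours should travel only a few widths of the smallest box, so I'd roughly expect a few percent at most. That error also inflates diffusion most in the smallest box, opposite to your trend. Summing minimum-image displacements between frames avoids it.

The other hidden step is the Berendsen thermostat, which can feed energy into overall translation while the reported temperature looks right. To explain your result, that drift would have to grow with system size and supply a tenth of the MSD. This is unlikely in a dense liquid with the usual removal of centre-of-mass motion, and it would bend the MSDs upwards.

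A real size effect is expected, because a molecule's hydrodynamic interaction with its periodic images slows it by an amount proportional to 1/L. Your boxes are about 60, 85 and 200 Å wide. The isotropic correction, 2.84kT/(6πηL), with a guessed viscosity of 1 mPa s, gives a difference of roughly 2 × 10⁻¹⁰ m²/s between the extremes. That is the right order for 10% of a plausible diffusion coefficient at these temperatures.

You could conclude that diffusion has a modest finite-size dependence, most likely hydrodynamic, provided the difference exceeds your block errors. Plot each coefficient against 1/L, where the middle box should fall about 40% of the way from the smallest to the largest. Extrapolate the two separately, since a nematic's viscosity is anisotropic. The bulk GAFF values should lie roughly 14% above the smallest box and 4% above the largest, with the ratio of parallel to perpendicular diffusion nearly unchanged.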